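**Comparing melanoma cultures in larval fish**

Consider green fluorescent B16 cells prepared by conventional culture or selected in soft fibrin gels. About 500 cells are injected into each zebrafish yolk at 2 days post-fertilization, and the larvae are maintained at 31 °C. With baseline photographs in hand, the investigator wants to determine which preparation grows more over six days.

An endpoint can miss the growth entirely. Conventional cells may approach twice their starting burden by day 3, and selected cells may exceed that, before both fall. Dexamethasone can prevent this fall, suggesting host immunity. Findings differ between laboratories, however, and yolk grafts may never expand.

First, therefore, compare yolk with the perivitelline space, imaging daily. Calculate B as area × mean intensity, summed over all foci. If a peak emerges, fix that day and report growth, B(peak)/B(0), alongside persistence, B(final)/B(peak). If none emerges, report B(final)/B(0).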